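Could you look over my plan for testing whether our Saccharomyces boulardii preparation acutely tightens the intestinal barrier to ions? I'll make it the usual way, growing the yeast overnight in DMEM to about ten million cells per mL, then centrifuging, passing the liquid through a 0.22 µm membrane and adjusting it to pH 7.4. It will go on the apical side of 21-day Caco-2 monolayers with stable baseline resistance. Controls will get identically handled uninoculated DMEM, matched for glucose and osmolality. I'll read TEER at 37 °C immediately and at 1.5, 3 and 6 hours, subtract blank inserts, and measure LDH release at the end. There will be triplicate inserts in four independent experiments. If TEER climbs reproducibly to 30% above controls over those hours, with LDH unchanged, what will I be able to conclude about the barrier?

An overnight yeast culture changes DMEM, so my first concern would be whether the liquid could raise the reading without the cells doing anything. You've corrected the pH and matched glucose and osmolality, and filtration removes yeast that could settle on the monolayer or keep fermenting. A leftover difference in conductivity would appear at the immediate reading, and it would have to be large to add 30% to a mature monolayer's resistance. It wouldn't build over hours. Cooling also raises TEER, but you're reading at 37 °C.

Then there's the length of the exposure. Changing the medium disturbs Caco-2 resistance, and recovery can look like tightening, but your controls get the same disturbance. Your stable baselines and intermediate readings will also show whether treated inserts really rose or controls merely sagged. Six hours is too short for extra growth to be a plausible explanation in a confluent 21-day culture. Running longer wouldn't necessarily strengthen the result, since the response could level off or reverse as the cells sit in partly spent medium. For an acute effect, your window is sensible. Unchanged LDH would argue against substantial lysis, which would tend to lower resistance anyway.

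As for the size of the effect, resistance is the reciprocal of conductance, so a 30% rise means about 23% less ionic conductance. Much of that current normally passes between the cells, which makes tight junctions the likely site, although TEER also includes current through cell membranes and can't assign the route by itself. Larger molecules can cross by a pathway that is regulated separately, but you asked about ions, and TEER measures their passage directly.

So go ahead as planned. If the rise holds across your four independent experiments, I'd be confident in concluding that cell-free medium conditioned by S. boulardii, at the strength you prepared, acutely tightens the barrier to ions in Caco-2 monolayers without detectable cell lysis.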